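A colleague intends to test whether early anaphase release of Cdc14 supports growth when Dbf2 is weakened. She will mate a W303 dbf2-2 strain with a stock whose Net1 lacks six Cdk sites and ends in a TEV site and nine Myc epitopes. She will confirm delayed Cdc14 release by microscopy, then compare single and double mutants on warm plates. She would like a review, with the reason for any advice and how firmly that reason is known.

The plate assay is suitable, but she should base it on an untagged allele. In W303, untagged net1-6cdk suppresses dbf2-2. The Myc-tagged version worsens it, although that has been reported only briefly. Why they differ is unresolved. The tag could act alone or with the substitutions, or the strains could carry a hidden genetic difference. Under any of these explanations, her cross could credit the sites with an effect that isn't theirs. Microscopy won't catch this, because both versions block early release.

She should introduce just the substitutions at the native locus in her own background, for example by delitto perfetto, then sequence the allele and confirm the release delay. Next she should spot tagged and untagged double mutants, in the same background, beside the singles at temperatures that reveal either direction of effect. Agreement would show that the tag isn't deciding the interaction. Disagreement calls for a tagged wild type and independent isolates.

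Even the untagged mutation may affect more than early release. I recommend proceeding with the rebuilt allele and stating the conclusion as its interaction with dbf2-2.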